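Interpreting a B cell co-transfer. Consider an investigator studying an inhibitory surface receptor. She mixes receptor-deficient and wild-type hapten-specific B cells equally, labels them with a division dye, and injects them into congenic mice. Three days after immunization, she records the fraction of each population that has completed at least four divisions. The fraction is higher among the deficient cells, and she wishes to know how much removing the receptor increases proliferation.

Subtracting one fraction from the other cannot answer her question. Both populations draw on limited T cell help, and a stronger competitor can open a gap mostly by slowing its neighbors.

She should run two mixes in parallel: knockout with reference cells, and wild-type littermate with the same reference preparation. Allotype arrangement, ratio, dose and immunization must match. Each group needs about equally many mice, since the decisive comparisons are between animals.

Let M and Rm be the mean highly divided fractions of the knockout and its partner, and W and Rw those of the littermate and its partner. She plots all four and estimates M − W, the knockout's change, and Rm − Rw, the neighbors' change. Confidence intervals treat mice as replicates and experiments as blocks.

The control-corrected gap, (M − Rm) − (W − Rw), still combines both changes. It represents the knockout's own change only if the interval for Rm − Rw excludes a meaningful share of it. Evidence for such shifts comes from one receptor in mouse B cells, so she must measure hers and check that it recurs.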